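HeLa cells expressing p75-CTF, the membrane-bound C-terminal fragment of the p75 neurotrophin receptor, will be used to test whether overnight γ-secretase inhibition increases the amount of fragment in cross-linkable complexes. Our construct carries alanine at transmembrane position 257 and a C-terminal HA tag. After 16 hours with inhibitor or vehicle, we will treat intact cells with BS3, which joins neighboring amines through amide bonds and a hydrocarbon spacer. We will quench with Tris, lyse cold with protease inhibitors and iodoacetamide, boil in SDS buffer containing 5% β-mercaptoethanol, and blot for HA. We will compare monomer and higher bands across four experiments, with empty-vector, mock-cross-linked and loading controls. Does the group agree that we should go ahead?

Boiling in 5% β-mercaptoethanol is harsh, so will the cross-linked complexes reach the gel intact? The reducing agent breaks disulfides, whereas BS3 leaves amide bonds joined by a hydrocarbon chain. There is nothing in that bridge for it to cleave, so the linked species should survive while noncovalent and disulfide-held partners separate.

Does alanine at position 257 remove what is being measured? It replaces the transmembrane cysteine that forms disulfide-linked p75 dimers. But BS3 needs only amines within reach of one another, and fragments can still associate noncovalently. Iodoacetamide also blocks the remaining cysteines during lysis, so disulfides formed in the extract are an unlikely source of higher bands.

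Can the reagent reach a fragment with so little outside the cell? BS3 does not cross intact membranes, so it will sample surface molecules through their short extracellular stubs. A free N terminus supplies a reactive amine even where lysines are scarce. Capture may be incomplete, but the same chemistry applies to both treatments. The HA tag is cytoplasmic and contains no lysine, so detection should be unaffected.

What about the inhibitor simply raising the amount of fragment? Blocking γ-secretase should make its substrate accumulate, and more molecules in the membrane will tend to give more complexes. That would complicate a claim about greater binding affinity, but the question here is whether the amount in cross-linkable complexes rises, and an increase through accumulation counts. Comparing monomer with higher bands will show how the two change together. Mock-cross-linked samples identify bands that do not depend on BS3, empty vector identifies antibody background, and four experiments with loading controls should show whether a substantial change is reproducible.

I am fairly confident that the chemistry and controls suit the question being asked, so yes, I agree that the group should go ahead as planned.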